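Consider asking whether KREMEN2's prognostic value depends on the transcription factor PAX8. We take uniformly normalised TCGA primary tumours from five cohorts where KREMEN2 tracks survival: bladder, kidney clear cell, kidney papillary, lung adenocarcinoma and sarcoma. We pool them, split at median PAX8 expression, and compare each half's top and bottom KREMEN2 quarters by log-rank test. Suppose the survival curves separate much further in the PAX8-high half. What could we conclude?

The final number is a comparison of survival between groups, so it helps to follow a tumour from its tissue of origin into its group. Its PAX8 RNA largely reflects lineage: expression is high in renal epithelium and both kidney cancers, and generally much lower in bladder cancer, lung adenocarcinoma and sarcoma. Uniform normalisation preserves that biological difference.

At the median split, the kidney tumours, roughly two fifths of the pool, go almost entirely into the high half. They make up roughly four fifths of it, while the low half contains almost none. For the split to isolate PAX8, variation within each cancer would have to be large relative to the differences between cancers. Here lineage will dominate, so any stronger KREMEN2 association in kidney cancer will look like PAX8 dependence.

Next, each tumour is ranked by KREMEN2, and the middle half is left behind. Because KREMEN2 levels also vary by tissue, the retained quarters can contain different cancers. If the non-renal tumours in the PAX8-high half collect in its top quarter, their generally poorer survival will widen the gap without any contribution from KREMEN2. Baseline survival differs enough among these cancers for this to matter. The log-rank test then discards the tissue labels, and two separate tests do not themselves test an interaction.

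The result would therefore show only that KREMEN2 separates survival more strongly in a mostly renal group than in a mostly non-renal one. It would not establish dependence on PAX8, since the same pattern could arise if PAX8 played no part. The useful analysis is a Cox model stratified by cancer type, with both genes scaled within cohort, cohort-specific effects for each, and a KREMEN2-by-PAX8 interaction. A consistent interaction within cancers would support PAX8 as a modifier of prognostic value, although functional dependence would still require perturbation experiments.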